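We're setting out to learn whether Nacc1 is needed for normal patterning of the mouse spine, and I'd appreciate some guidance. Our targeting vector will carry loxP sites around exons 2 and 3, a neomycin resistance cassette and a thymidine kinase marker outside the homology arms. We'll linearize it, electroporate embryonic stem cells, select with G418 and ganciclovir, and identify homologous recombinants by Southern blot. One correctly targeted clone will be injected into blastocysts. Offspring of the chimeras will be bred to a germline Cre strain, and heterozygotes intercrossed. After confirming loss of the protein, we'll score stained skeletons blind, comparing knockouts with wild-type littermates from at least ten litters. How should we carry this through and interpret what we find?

Homologous recombination discards thymidine kinase, whereas random insertions usually retain it, so ganciclovir selects against cells carrying stray vector. Extra insertions in correctly targeted, electroporated clones are uncommon anyway, and an unlinked one would segregate independently of Nacc1 during breeding, affecting knockouts and wild-type littermates alike. It is therefore very unlikely to mislead you.

Proceed as planned, confirming both junctions by Southern blot, Cre excision by PCR, and protein loss. Score vertebral numbers, identities and rib attachments, comparing frequencies by genotype while accounting for litter. A consistent excess of abnormalities in knockouts, even with incomplete penetrance, indicates that Nacc1 is needed for normal patterning. Matching frequencies indicate no detectable requirement on that background.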